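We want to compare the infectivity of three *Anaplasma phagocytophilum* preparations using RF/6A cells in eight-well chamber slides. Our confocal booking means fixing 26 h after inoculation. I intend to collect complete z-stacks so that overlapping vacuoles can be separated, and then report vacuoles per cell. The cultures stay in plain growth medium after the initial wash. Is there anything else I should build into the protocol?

Treat every chamber with 105 µM chloramphenicol from hour 16 through fixation. By then the vacuoles are countable, but exocytosis, which needs bacterial protein synthesis, is still about two hours off. Left alone until hour 26, many will discharge and start small secondary infections, leaving perhaps a quarter of the proper count. Even perfect optical sectioning cannot find bacteria that have left. Do not simply multiply by four, because that figure is only approximate. These times come from one strain, so dose earlier if you still see clusters of single-bacterium vacuoles.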